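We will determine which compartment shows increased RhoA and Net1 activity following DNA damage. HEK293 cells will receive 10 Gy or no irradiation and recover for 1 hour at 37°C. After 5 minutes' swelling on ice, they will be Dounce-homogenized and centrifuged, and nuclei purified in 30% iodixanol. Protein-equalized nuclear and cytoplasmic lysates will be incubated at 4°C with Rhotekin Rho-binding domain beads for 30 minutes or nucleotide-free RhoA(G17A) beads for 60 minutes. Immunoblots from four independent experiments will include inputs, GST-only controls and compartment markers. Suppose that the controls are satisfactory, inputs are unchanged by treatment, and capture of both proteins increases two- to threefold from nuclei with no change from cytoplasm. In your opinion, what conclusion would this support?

The result would support the conclusion that, one hour after irradiation, RhoA and Net1 activity rises in the nucleus, with no detectable change in the cytoplasm.

Rhotekin captures GTP-bound RhoA, and RhoA(G17A) captures active exchange factors, so two- to threefold greater recovery from unchanged inputs indicates activation of both proteins. The markers and GST controls address cross-contamination and nonspecific binding.

Some RhoA-GTP could be hydrolysed during fractionation, but cold handling slows this, and each irradiated fraction is compared with an identically processed control. Shared losses would weaken both signals without creating a difference across four experiments. Net1 capture, which does not depend on preserving bound GTP, also shows the same nuclear increase.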